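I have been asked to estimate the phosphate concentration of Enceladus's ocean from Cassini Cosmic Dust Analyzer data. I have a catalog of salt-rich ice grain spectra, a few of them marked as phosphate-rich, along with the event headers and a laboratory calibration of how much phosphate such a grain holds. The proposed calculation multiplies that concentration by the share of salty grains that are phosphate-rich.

Some of these recordings will have been started by arriving Na⁺, so they lack that line. Without it, phosphate grains apparently miss the salt-rich class, while chloride and carbonate grains still qualify through their clusters. Dividing by the full catalog could make my ocean concentration nearly threefold too low.

I will tabulate subtype against trigger mode. If phosphate sits overwhelmingly among impact-triggered events, I will multiply the calibration by k/N, counting only impact-triggered phosphate spectra (k) and impact-triggered salt-rich spectra (N). Few events support this explanation, so I will also crop complete spectra just past Na⁺ and reclassify them.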